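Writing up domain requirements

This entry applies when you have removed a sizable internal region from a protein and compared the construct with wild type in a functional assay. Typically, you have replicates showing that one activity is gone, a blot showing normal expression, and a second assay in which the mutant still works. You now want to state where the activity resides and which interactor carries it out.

1. Hold off naming a region or interactor, because your controls cannot reveal whether an adjacent, undeleted element stopped working.
2. Delete consecutive blocks of 10 to 25 residues across the region and both flanks, so that each is tested directly.
3. Assay fragments that omit the region, because an active one shows it is not essential.
4. Swap required blocks, especially those between domains, for scrambled or unrelated blocks of identical length, since shortening alone can destroy function.
5. Run the swaps through every assay, because one activity may need the sequence while another survives, probably needing only distance.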